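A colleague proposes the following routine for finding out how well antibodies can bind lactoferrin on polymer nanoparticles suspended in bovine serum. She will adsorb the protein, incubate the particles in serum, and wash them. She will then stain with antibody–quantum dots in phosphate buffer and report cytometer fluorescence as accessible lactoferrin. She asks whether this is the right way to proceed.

The plan needs staining in serum too. For transferrin on polystyrene, 50% human plasma removes roughly 80–95% of the signal despite target depletion. Your materials differ, so measure whether they suffer similarly.

Run parallel titrations in buffer and lactoferrin-depleted serum, reading unwashed at identical particle concentrations, with many particles in each event. Keep the buffer result if the plateaus agree. Otherwise, add serum just before staining and wash it away to detect missing or covered epitopes. Separately, add it after staining to detect optical interference or probe release. Two unchanged controls mean hindered binding. State both results, naming their media.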